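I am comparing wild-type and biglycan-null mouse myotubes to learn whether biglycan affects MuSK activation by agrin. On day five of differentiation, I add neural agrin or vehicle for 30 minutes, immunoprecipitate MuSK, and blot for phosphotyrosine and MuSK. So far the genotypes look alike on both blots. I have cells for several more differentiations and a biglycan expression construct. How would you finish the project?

A MuSK immunoprecipitate mixes surface and internal receptor, but agrin acts only at the surface. Losing a matrix protein can change that pool with no change in total MuSK, so lower availability and stronger activation could cancel on your blots. The essential addition is a surface measurement in unstimulated myotubes.

1. In each differentiation, prepare vehicle, agrin and surface-labeling dishes for both genotypes.
2. From the first two, calculate R as phosphotyrosine over precipitated MuSK, subtracting any vehicle value.
3. Label the remaining dishes on ice with membrane-impermeable biotin. Quench, lyse, save some input, and capture the rest with streptavidin. Keep these dishes free of agrin, since activation can internalize MuSK. Extra stimulated dishes can reveal movement during treatment.
4. Blot the captured proteins for MuSK, LRP4 and transferrin receptor. S is MuSK over transferrin receptor. T is total MuSK in equally loaded input.
5. Normalize R, S and T to wild type from the same experiment. Calculate R/S if T is unchanged, or R × T/S otherwise, before averaging replicates.
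6. Report R, S and the corrected value side by side.

Confirm that nothing is captured without biotin, that a cytosolic protein stays out of the captured fraction, and that transferrin receptor is stable across genotypes. Examine surface LRP4 too, because a change in this agrin-binding coreceptor could contribute to altered activation.

If you find a difference, use your construct to see whether surface abundance and activation both revert. Expressing MuSK and LRP4 in nonmuscle cells, with and without biglycan, tests whether muscle-specific factors are needed. Also count acetylcholine receptor clusters, which may follow overall phosphorylation more closely than the corrected value.

The correction assumes that phosphorylation scales with the starting surface pool, so it cannot prove direct regulation. It rests on limited culture work, and your own labeling must establish whether biglycan loss moves MuSK, and in which direction.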